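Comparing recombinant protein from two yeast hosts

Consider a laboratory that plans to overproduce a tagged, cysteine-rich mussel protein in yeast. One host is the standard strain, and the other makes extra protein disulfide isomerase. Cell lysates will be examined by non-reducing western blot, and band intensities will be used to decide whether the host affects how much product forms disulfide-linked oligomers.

The first task is to see whether the lanes leave room for a difference. An overexpressed protein with many cysteines can run wholly as oligomers in every sample, making unlike samples appear alike. Whether a given yeast product does so has to be checked.

Prepare reductant-free lysates with and without the thiol blocker N-ethylmaleimide. Remove the excess blocker, which would consume reductant, and blot unboiled portions at 0 and 4% final β-mercaptoethanol. Space the non-reduced lanes away from the others, and include the wells in the transfer. Retain the blocker if it increases monomer.

Where blocked, non-reduced lanes show a mixture of forms, compare them directly. Where they show only oligomer, partial reduction is the first thing to try. Adjust downward from 4% if everything becomes monomer, or upward if everything stays oligomeric. Failure to shift at any dose suggests aggregation.

Both hosts must be compared at matched expression and loading, with the same protein concentration, dose, time and temperature. Express the result as oligomer/(monomer + dimer + oligomer) remaining under the stated treatment.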